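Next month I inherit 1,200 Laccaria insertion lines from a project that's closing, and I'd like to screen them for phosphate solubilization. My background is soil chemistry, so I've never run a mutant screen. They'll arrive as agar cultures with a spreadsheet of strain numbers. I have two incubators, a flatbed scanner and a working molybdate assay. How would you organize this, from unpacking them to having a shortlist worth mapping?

I'd secure the collection, screen on insoluble phosphate agar, and save your molybdate assay for confirmation. Before the project closes, get the untransformed parent, vector map and medium recipe. Ask whether the lines are monokaryons, since dikaryons can mask recessive mutations.

On arrival, check labels and subculture onto modified Melin-Norkrans (MMN) agar at 22 to 24 °C, driest cultures first. Keep backup slants at 4 °C and use one incubator for stocks.

Pilot the parent and 20 lines on MMN with about 2.5 g/L tricalcium phosphate as the only phosphorus source. Keep nitrogen constant, because ammonium uptake drives acidification. Then run batches of 150 to 200 in duplicate, using 5 mm plugs from growing margins, randomized positions and ten parent plates. Scan at two and four weeks, and compare clearing against colony size so slow growers don't dominate your hits. If the pilot gives poor halos, use small liquid cultures instead.

Retest about 60 lines from both extremes in four liquid replicates with uninoculated blanks, measuring dissolved phosphate, pH and dry mass. Uptake can hide solubilization, so also measure phosphorus in the finalists' mycelium, freed of mineral particles. Add iron phosphate if acid soils interest you.

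Map the 10 to 15 that repeat and grow normally on soluble phosphate, favoring single insertions. Do that growth check with cultures purified from hyphal tips, on MMN without malt extract, since lines that can't make an amino acid or vitamin can look like poor solubilizers. These can survive even minimal-medium selection after Agrobacterium transformation, possibly fed by neighboring cells. Allow about nine months.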